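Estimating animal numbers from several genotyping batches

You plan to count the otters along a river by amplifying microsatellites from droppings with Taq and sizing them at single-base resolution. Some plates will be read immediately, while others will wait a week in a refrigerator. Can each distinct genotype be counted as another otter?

Each genotype records fragment lengths at injection, and Taq remains active while plates wait. In the Y43CS Y-STR kit, it generates peaks about one base longer, presumably by extending already A-tailed fragments. These grow at 4°C and replace susceptible alleles within days at room temperature. Were your markers to follow suit, one otter could be counted twice.

Immediate freezing at −20°C, about 3 mM EDTA, or three volumes of formamide prevents this. Trust refrigeration only once a stored control matches its fresh trace. For this census, freeze every delayed plate directly after cycling.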